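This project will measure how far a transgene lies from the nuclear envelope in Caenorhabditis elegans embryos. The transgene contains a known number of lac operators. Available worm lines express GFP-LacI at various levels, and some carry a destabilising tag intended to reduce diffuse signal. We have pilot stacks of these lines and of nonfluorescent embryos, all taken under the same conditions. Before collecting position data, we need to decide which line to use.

The deciding comparison will be spot brightness at matched nuclear background. Equal background cannot guarantee equal labelling, because destroying DNA-bound LacI frees operators and multiplies the apparent Kd by 1 + kdeg/koff, the added term being degradation rate over dissociation rate. We will therefore favour weakly transcribed, stable LacI.

For each nucleus, we will subtract autofluorescence and integrate both the spot above background and a ring around it. Treating the variants separately, we will equate the spot plateau with N molecules, two per operator. Free concentration is then C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number). Fitting spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), with n unconstrained, will identify the lowest nearly saturating expression. Uniformly saturated embryos will yield only an upper bound.

We will check the plateau against operator number and concentrations against a known standard, as incomplete filling overestimates Kd,app. Destabilisation can dim spots more than tenfold in yeast, but that evidence involves one degron, possibly acting partly through direct interference. Our own ratio will determine the choice.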